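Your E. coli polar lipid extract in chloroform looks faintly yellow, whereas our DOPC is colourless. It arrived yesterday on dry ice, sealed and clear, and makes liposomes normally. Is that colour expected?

Yes, a faint yellow tint is normal for E. coli polar lipid extract. Natural extracts carry traces of coloured material through purification, whereas DOPC is a single synthetic compound and should be colourless. Yours arrived cold, sealed and clear, and makes normal liposomes, so go ahead and use it.

Once opened, store it at minus 20 °C under argon or nitrogen in glass with a PTFE-lined cap, and let it reach room temperature before reopening to keep condensation out. I'd only question it if it darkens noticeably, stays cloudy when warm or starts giving leaky vesicles.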